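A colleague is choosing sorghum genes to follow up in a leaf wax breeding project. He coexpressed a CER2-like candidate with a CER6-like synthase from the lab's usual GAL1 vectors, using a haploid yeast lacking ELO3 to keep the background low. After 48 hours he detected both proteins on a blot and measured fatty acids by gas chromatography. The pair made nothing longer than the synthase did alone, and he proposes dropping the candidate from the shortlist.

The candidate should stay on the list, since it has been tried under only one set of conditions. My chief concern is the short galactose induction, which can hide extension by maize pairs. Whether sorghum behaves likewise is uncertain, and a repeat will help him find out.

He should reclone both genes behind constitutive GPD on high-copy plasmids and harvest after 72 hours at 30°C in selective glucose medium, making all of those changes at once.

He should also switch to a wild-type diploid. An elongase-deficient haploid can give a negative even with GPD and detectable protein, so the blot does not validate his conclusion. It is unclear whether deletion or ploidy is to blame.

The repeat needs vector-only and both single-gene cultures, plus standards demonstrating trace detection at 30:0 and above. He should assess length apart from abundance, accept a longer product unique to the pair as support for extension, and check a second diploid. Because yeast supplies part of the machinery, breeding decisions will still need evidence from plant mutants or complementation.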